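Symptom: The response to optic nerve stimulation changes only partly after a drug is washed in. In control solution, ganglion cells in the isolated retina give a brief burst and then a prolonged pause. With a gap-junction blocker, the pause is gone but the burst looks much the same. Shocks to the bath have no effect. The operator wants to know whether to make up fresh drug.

Likely cause: The drug is probably working, since the pause has disappeared. The burst may partly reflect a passing change in intrinsic excitability caused by nerve stimulation. A silent bath control cannot rule this out, and neither can a missing antidromic spike.

Action: Do not raise the dose just to eliminate the burst. Confirm that you used 100 µM meclofenamic acid and that the cells still fire above 1 Hz, because a nearly silent cell cannot show a pause. Collect 100–200 shocks per condition from the same cells, and score burst and pause independently against the pre-shock rate. Test 100 µM picrotoxin plus 1 µM strychnine separately. If this also abolishes the pause, coupled inhibitory amacrine cells are its likely source.

Reporting: Present the pause as your evidence of circuit feedback, and state that coupling alone is unlikely to account for the burst.

Limits: Support for an intrinsic origin is indirect and confined to a little salamander work. Residual coupling, chemical excitation and efferent fibers would each need a further control in your preparation.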